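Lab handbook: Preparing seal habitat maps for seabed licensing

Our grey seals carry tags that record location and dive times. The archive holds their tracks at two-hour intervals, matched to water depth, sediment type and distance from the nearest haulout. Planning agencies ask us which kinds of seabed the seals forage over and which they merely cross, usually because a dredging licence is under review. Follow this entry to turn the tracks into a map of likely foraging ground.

Settle how many scales of search the tracks contain before mapping anything. A hidden Markov model with only search and transit can assign loose searching around patches to transit. Ground used by broadly searching seals then appears to be a travel corridor.

1. Assign separate known states to intervals with diving below about 44% of the time and to location gaps over six hours. Resting and interpolation otherwise distort the movement states.
2. Pool the seals, so that states are comparable, and fit both two and three movement states. Use gamma step lengths and zero-mean wrapped Cauchy turning angles. Try about 25 plausible random starts to avoid poor local optima.
3. Name the three states focused search, broad search and transit, because steps lengthen and straighten in that order.
4. Plot the fitted distributions and map both classifications. This is the deciding step, since convergence proves little and BIC tends to favour extra states. Look for heavily overlapping step distributions and winding stretches called transit. Retain the third state if it restricts transit to fast, directed movement, and drop it if it forms no coherent pattern.
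5. Read the transition matrix. If patches sit within wider search areas, seals should mostly enter and leave focused search through broad search.
6. Tabulate focused, broad and total search for each seal, and see whether individual differences persist across models. The undercount varies too much for a single correction.
7. If three states stand, fit two logistic mixed models on the habitat variables, each with a random intercept for seal. Contrast all search with transit, then focused with broad search. Map both P(search) and P(focused) = P(search) × P(focused | search), so that planners see the wider grounds and their cores.

Caption the maps "putative foraging" unless video or accelerometers confirm feeding. Broad search may include slow travel, and rest near haulouts can resemble search.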